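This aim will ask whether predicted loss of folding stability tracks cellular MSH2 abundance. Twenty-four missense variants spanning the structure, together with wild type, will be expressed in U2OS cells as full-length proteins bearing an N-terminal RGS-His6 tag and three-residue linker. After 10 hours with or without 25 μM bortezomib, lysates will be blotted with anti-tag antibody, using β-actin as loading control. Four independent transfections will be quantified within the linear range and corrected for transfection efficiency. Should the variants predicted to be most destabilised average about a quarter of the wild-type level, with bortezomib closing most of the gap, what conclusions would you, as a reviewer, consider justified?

The obvious reading is that variants predicted to fold poorly are scarce because the proteasome removes them. A roughly fourfold deficit, measured in the linear range across four transfections and corrected for efficiency, is well within what blotting can resolve.

That reading would fail if bortezomib simply raised expression from the plasmid, which is worth considering with a strong dose applied for ten hours. However, a general increase would lift wild type as well and leave the ratio about the same. Closing most of the gap to equally treated wild type requires a preferential effect on the variants. The small tag is likewise common to every construct, so it is an unlikely source of a pattern that follows predicted stability.

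The straightforward interpretation holds. I would accept that predicted destabilisation is associated with lower MSH2 abundance in this system, and that proteasome-dependent degradation accounts for much of the deficit. The applicants should plot all 24 variants to show how closely the relationship holds individually. Whether the rescued protein functions in mismatch repair remains a separate question.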